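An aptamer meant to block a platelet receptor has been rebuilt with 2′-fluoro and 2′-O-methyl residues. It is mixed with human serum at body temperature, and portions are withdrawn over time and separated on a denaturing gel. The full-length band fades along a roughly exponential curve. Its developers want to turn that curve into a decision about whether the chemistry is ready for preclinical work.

The intact fraction follows exp(−kt), where k is approximately serum activity, a, times molecular susceptibility, s. Half-life is therefore 0.693/(a × s). Because a can vary over tenfold between people, a fixed threshold can accept or reject the same molecule. Run a chemically similar, clinically validated aptamer in the same serum, and a cancels: candidate half-life divided by benchmark half-life equals s(benchmark)/s(candidate). Cancellation is only approximate, so check it in three or more separate sera, sampling from minutes onward. Ratios of one or above in reactive serum provisionally support development.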